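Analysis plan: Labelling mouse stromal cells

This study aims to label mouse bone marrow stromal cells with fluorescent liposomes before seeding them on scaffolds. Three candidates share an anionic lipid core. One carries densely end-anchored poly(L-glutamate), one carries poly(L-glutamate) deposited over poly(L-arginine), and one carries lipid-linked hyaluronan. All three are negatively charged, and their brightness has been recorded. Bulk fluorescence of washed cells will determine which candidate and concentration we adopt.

Each candidate should be scored against the uncoated core in these same stromal cells. Ranking only the candidates would conceal whether a coating adds to the core's own binding or suppresses it, and charge cannot settle that question.

The primary outcome will be r, the candidate's signal per dose divided by the core's, after autofluorescence subtraction and brightness correction. Only points in the linear range will count. All formulations will be run at the customary dose, and both grafts also at 3, 10 and 20 times that dose.

We provisionally expect r near 0.1 for anchored poly(L-glutamate), which probably forms a shielding brush, and near 10 for the layered version. Support for these values is limited to one ovarian cancer line. Hyaluronan receives no assumed value or extra lipid budget, because anchoring it can increase uptake in CD44-rich liver cancer cells.

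Working doses will be estimated as the core dose divided by r, then confirmed experimentally. We will reject candidates that plateau too low, impair viability or leave excessive wash background.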